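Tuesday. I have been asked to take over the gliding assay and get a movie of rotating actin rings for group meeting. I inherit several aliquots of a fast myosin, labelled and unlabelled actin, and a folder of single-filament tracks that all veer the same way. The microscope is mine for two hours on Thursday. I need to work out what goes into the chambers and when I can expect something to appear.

My instinct is to pile on actin for more collisions. But filaments have to peel away from the streams left by perfusion, and crowding seems to hold those together, even with surface to spare. I could spend half an hour per chamber waiting for a few stray rings. I'll aim instead for the onset of collective motion, about 15 filaments/µm², checked as labelled count/(area × labelled fraction), and score after ten minutes in ATP. That figure may not transfer exactly to our myosin. Lasting streams will mean I should dilute, and independent circling will mean I need more.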